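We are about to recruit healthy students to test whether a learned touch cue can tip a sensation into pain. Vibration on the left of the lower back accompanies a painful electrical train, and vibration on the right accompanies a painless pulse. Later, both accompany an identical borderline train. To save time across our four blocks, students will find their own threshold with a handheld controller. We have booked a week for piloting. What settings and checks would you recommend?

Plan for the self-set level to feel considerably stronger at test. Students control and anticipate calibration stimuli, whereas test trains arrive unpredictably among painful ones, so reusing their threshold train will probably overshoot.

1. Use ratings from −50 (no sensation) through 0 (pain threshold) to +50 (worst imaginable pain). With a neutral vibration present, have students adjust five pulses, each 0.5 ms and separated by 5 ms, to −5 or lower.
2. At that current, give one pulse for painless trials, seven for painful trials and no more than three for tests.
3. Spend your week running the real sequence. This matters most, because even both reductions can leave a large majority of tests painful. Aim for about half above zero, averaged across cues.
4. If too many hurt, try two pulses or −10. These are unproven, so repeat the pilot, lengthening the painful train if it stops hurting.
5. Recalibrate between blocks, keeping tests identical for both cues, but expect the bias to persist. Record current, mean rating and proportion painful. Currents and ratings rising together suggest overcorrection.

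Measure conditioning as each student's difference between cues, since distance from 50% also reflects calibration.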